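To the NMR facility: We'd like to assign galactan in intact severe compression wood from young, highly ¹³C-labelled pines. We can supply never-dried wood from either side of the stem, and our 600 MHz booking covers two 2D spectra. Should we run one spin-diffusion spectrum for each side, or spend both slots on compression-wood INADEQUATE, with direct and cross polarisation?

Reply: Your choice turns on whether the target's lines will stand apart in a crowded spectrum. Rapid motion averages a chain's conformations into narrow peaks, whereas an immobilised, irregular chain gives wide ones that can't be traced from bond to bond. Galactan in your tissue is of the second sort, however fresh it is. It overlaps cellulose, so two INADEQUATE runs would use up your booking for scraps of an assignment.

Please send both sides. We'll record identical cross-polarisation proton-driven spin diffusion spectra with 30 ms mixing, so that a slice through galactose C4 shows mostly that residue's carbons, plus overlapping background. To remove the background, we'll subtract the opposite-wood slice from the compression-wood slice, at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. We'll start by matching cellulose at 89 ppm, and assign peaks that remain stable on rescaling.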